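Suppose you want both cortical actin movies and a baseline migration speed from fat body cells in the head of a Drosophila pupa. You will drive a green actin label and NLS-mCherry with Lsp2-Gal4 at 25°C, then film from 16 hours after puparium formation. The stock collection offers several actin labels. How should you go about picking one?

Each track comes from a cell carrying the label, so, apart from measurement error:

measured speed = reporter-free speed + reporter effect.

A baseline therefore requires a negligible last term, which image quality cannot establish. GMA-GFP and Utrophin-GFP can change these cells' speed while labelling well. LifeAct-GFP can label them with no detectable change, although a small one remains possible.

Rearranging gives the check: subtract the mean nuclear speed of reporter-free siblings from that of labelled pupae, using pupae as replicates. Choose LifeAct-GFP and, unless your line is already checked in these cells, confirm that the difference's confidence interval excludes any bias that matters.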